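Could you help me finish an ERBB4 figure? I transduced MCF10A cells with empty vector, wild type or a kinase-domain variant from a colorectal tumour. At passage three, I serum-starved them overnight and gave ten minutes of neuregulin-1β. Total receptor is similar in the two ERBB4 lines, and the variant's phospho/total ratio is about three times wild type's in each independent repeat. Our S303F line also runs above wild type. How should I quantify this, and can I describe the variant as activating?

Yes, you can. A short neuregulin pulse causes trouble when a variant matches wild type, because activating variants can do that too. Such a match needs retesting after about eight days without EGF. Your variant reproducibly exceeds wild type, so there is no negative result to doubt, and your existing assay supports the call.

I would finish the analysis in the ordinary way.

1. Confirm that the bands were captured within the detector's linear range, and inspect the loading control and vector lanes.
2. Subtract local background and divide phospho-ERBB4 by total ERBB4 for each receptor-expressing sample.
3. Divide that value by the value for identically treated wild type on the same blot.
4. Plot every independent repeat, with S303F alongside. Show total receptor as well, so readers can see that expression was comparable.
5. Describe the variant as "activating, with increased receptor phosphorylation after acute neuregulin stimulation".

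A growth assay would strengthen the paper, and you would need one to claim that the variant drives proliferation. You can complete this figure with the blots you have.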